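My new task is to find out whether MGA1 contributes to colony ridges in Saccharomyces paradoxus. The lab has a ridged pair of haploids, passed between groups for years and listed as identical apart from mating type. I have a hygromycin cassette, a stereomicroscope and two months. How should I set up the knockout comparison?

"Listed as identical" means I'd be trusting a well-travelled stock for functions that may never have been checked. Strains keep remnants and losses that emerge only under a new demand. E. coli K-12 seems a blank host for attaching foreign sugars to proteins, yet remnants of its own surface-sugar pathway can obstruct the job.

My new demand is the deletion. If a parent already lacks a supporting pathway, its ridges might collapse and I'd give MGA1 too much credit.

That's only a suspicion in this species, but it happens in S. cerevisiae Σ1278b. MLY40α has a nearly invisible RIM15 stop, absent from its supposed twin MLY41a, that makes mild MGA1 and TPK2 deletions severe. MATα independently reduces complexity a little.

So I'll sequence both parents, look for stops and frameshifts, and delete MGA1 in each one whose RIM15 is intact. Each knockout gets scored blind beside its own parent. If the effects differ, I'll cross the strains and compare several segregants per genotype within each mating type.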